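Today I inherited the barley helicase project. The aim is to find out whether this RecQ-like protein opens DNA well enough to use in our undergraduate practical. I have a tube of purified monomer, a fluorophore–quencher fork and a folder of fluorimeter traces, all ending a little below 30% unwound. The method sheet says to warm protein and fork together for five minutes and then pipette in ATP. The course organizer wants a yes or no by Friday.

I should warm the protein with ATP and magnesium, add the fork last, and compare that directly with the written method. Both cuvettes will get five minutes at the same temperature and identical final concentrations. A helicase that meets DNA first can show only about half its attainable yield, even as a monomer, so those old traces could make me reject a usable enzyme. The precedent is one yeast protein, and barley may differ. I'll compare the two plateaus before answering, and put the better order in the class instructions.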